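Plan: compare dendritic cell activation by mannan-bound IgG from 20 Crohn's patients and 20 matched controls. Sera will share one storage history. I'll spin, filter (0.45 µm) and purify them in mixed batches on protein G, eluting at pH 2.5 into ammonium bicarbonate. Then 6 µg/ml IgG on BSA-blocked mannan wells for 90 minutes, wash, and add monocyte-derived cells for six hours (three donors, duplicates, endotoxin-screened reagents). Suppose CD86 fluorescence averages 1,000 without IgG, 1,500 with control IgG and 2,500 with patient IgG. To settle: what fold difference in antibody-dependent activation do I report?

The signal of 1,000 without IgG includes autofluorescence, resting CD86 and any response to the coated well. The antibody-dependent increments are therefore 500 for controls and 1,500 for patients, provided nothing else distorts the comparison.

One candidate is aggregation, since elution at pH 2.5 can generate IgG aggregates that cross-link Fc-gamma receptors regardless of specificity. To explain this result, patient IgG would have to aggregate substantially more and remain on the plate after washing. Assuming 100 µl per well, the input is 600 ng. If roughly 0.1 to 1% recognises mannan, that supplies 0.6 to 6 ng of specific antibody. Aggregates at roughly 1% would also supply 6 ng, but blocking and washing should leave only a small fraction of that, while specific antibody is selectively retained. Shared storage, mixed purification batches and prompt neutralisation also give little reason for a systematic group difference. Aggregation is unlikely to account for a tripled increment.

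Saturation could instead compress the difference. However, a few nanograms of specific IgG is well below the rough geometric capacity of 100 ng or more per well, so the coating is unlikely to run out. In 90 minutes IgG diffuses roughly 0.7 mm, against a liquid depth of about 3 mm, making capture incomplete but similarly so for both groups. Six hours is early for maximal CD86 induction, so a cellular ceiling is also unlikely, and the groups are read at the same time.

Report a threefold greater antibody-dependent CD86 increase with patient IgG, calculated as (2,500 − 1,000)/(1,500 − 1,000), subtracting each cell donor's own baseline. The raw ratio of 1.67 includes antibody-independent signal. The threefold figure applies at equal total IgG input and can reflect more bound anti-mannan antibody as well as greater activity per molecule.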